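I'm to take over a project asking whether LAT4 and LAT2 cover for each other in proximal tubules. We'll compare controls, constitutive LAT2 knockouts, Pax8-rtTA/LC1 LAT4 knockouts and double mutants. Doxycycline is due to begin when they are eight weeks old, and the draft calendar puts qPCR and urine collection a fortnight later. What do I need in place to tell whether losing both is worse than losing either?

Above all, I need the double mutants to lack both proteins. After a fortnight, I should expect LAT4 message to be almost absent but roughly two thirds of its protein to remain in cortex. The double mutants could then resemble the LAT2 single knockouts, and I might wrongly dismiss any cooperation.

I'll move urine collection to five weeks from the first dose. All four groups will drink 2 mg/mL doxycycline in 2% sucrose for ten days, with bottles refreshed every two to three days, and get a second course on days 28–30.

I also need a few extra mice per group for tissue. Medulla loses LAT4 faster, so I'll use cortex alone for paired qPCR and membrane blots. My measure of depletion will be one minus the knockout-to-control ratio after β-actin normalization. Staining LAT4 alongside B0AT1 will let me inspect the proximal tubules directly.

Should only the message be down, I'll retest two to three weeks on. Once message and protein are about 90% lower in both LAT4-deleted groups, I'll compare full urinary amino acid profiles across the four genotypes.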